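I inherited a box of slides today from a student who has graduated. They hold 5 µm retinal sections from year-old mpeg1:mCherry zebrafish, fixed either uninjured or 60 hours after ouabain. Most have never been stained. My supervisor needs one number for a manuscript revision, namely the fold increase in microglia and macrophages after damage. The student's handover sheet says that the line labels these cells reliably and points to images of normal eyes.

Those images only vouch for my denominator. In normal retina essentially all leukocytes carry mCherry, but at 60 hours a good many macrophage-looking cells will be dark, whether through slow expression or downregulation. Using the transgene would make my fold increase too low. I cannot assume that anti-mCherry amplification would rescue it, as that is untested.

So I will stain both groups with rabbit anti-L-plastin overnight, followed by a far-red secondary and DAPI. My rule is one cell for each intact nucleus wrapped in L-plastin, with no requirement for red. Condensed nuclei inside phagocytes are just meals.

I will score the inner retina in four well-spaced sections per fish, normalise to 100 µm along the bottom of the outer nuclear layer, and divide the injured mean by the uninjured mean. I will also note what proportion lacks mCherry.

Our Mpx antibody is rabbit too, so it goes on neighbouring slides, with another set for H&E. I expect few neutrophils and plenty of irregular, vacuolated cells. If I see otherwise, I will report a fold increase in leukocytes.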